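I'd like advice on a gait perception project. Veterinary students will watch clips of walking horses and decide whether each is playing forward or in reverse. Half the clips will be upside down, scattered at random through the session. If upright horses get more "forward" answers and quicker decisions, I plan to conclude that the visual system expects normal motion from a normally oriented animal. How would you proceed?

That conclusion could mistake a feature of your session for a feature of gait perception. With talking faces, those two differences appear when orientations are mixed but aren't evident when they are separated, while better upright discrimination holds regardless. Mixing isn't a confirmed cause, and horses need their own check.

Add a group who see each orientation in its own block, half in each order. Match recruitment, footage, trial numbers and exclusions. Test the group-by-orientation interaction on response bias and log decision time, and describe any gap that reliably diminishes as dependent on the design.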